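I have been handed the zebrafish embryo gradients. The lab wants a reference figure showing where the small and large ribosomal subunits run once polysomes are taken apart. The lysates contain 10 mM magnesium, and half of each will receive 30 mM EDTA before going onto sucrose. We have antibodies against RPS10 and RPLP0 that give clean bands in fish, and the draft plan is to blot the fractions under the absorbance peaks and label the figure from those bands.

Before labeling anything, I need to know whether these proteins stay on their subunits. Chelating magnesium loosens rRNA folding, and some proteins fall off. In human lysate, this dose appears to remove essentially all RPS10 from the small subunit and some RPLP0 from the large one. If fish behave similarly, my small-subunit lanes will be blank while RPS10 sits at the top, in tubes I never blotted. The human evidence is limited, so I must check zebrafish directly.

My labels will therefore come from rRNA. I will collect both gradients completely, loading zones included, and divide each fraction for RNA and protein extraction. I will find 18S and 28S separately in each condition, since loosened subunits sediment more slowly and the untreated positions won't transfer.

Then I will blot every fraction beside input. Full-length RPS10 at the top, with intact 18S farther down and the 80S and polysomes gone, would indicate release. An antibody earns a place as a marker in the treated panel only if its signal follows the appropriate rRNA.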